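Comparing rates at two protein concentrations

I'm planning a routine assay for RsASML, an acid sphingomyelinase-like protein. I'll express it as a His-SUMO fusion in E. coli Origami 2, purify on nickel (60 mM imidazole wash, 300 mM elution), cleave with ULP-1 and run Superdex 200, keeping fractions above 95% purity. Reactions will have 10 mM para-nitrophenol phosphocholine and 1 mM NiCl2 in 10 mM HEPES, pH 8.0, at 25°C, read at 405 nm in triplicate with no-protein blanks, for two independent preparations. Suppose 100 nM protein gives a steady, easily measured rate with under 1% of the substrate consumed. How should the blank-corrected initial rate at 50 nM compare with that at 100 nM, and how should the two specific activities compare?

I want to know whether halving the protein changes anything besides the number of active sites. Substrate is in vast excess and under 1% is consumed, so both reactions sit at the same fraction of saturation, whatever the Km. Nickel is at least ten thousand times the protein concentration, so metal occupancy should match too.

My first concern is that the reactions might receive different amounts of whatever accompanies the protein. Imidazole could bind nickel or shift the pH, which matters because 405 nm reports the nitrophenolate ion. However, gel filtration removes essentially all the imidazole, and the stock is then diluted. Less than 0.1 mM product also releases too little acid to move 10 mM HEPES much, and pH 8.0 is above nitrophenol's pKa of about 7.1. The colour yield should therefore be the same in both. Spontaneous or nickel-assisted hydrolysis is shared with the blank and subtracts out. I would simply keep the volume of storage buffer equal throughout.

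My other concern is a loss that does not scale with concentration, such as adsorption to the vessel or dissociation of an active oligomer. As an illustration, losing a fixed 10 nM from each reaction would give a rate ratio of 40 to 90, or 0.44. A serious departure would need much larger losses, or a dissociation transition falling in this narrow range. Nothing given points to either, and the steady rate at 100 nM argues against progressive inactivation.

I expect the blank-corrected initial rate at 50 nM to be about half that at 100 nM. Dividing each rate by the amount of protein should give the same specific activity within experimental error. The two preparations may differ somewhat in their active fraction, but each should show that same proportionality.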